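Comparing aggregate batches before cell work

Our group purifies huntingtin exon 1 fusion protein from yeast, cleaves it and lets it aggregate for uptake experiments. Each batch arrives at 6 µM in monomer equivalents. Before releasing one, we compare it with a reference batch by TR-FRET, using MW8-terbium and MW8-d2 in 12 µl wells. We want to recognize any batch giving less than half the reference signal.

1. Aim for 500 nM in the well. Dilute each batch sixfold in buffer with albumin and Tween-20. This unwashed assay only detects aggregates from roughly 40 nM to a few micromolar, so diluting to low nanomolar levels to avoid antigen excess makes good and bad batches alike look blank. Picomolar sensitivity requires washed electrochemiluminescence.
2. Combine 6 µl sample with 6 µl mix containing 2 ng MW8-terbium and 20 ng MW8-d2. This preserves the standard 1 ng and 10 ng per 6 µl of well volume.
3. Incubate for one hour at room temperature and read the 665/615 nm ratio, which corrects for differences in donor signal.
4. Before comparing batches, titrate the reference twofold from 3 µM to about 20 nM, because the window rests on limited evidence and may differ for our material. Work high in the proportional region, with half that concentration several times above the detection limit (the concentration giving the blank mean plus three standard deviations).
5. Include uncleaved fusion and cleaved Q16 to check that the signal reflects aggregation.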